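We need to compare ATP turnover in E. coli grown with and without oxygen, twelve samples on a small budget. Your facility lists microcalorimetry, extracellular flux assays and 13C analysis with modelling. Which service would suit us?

I would choose the extracellular flux service, provided it measures glucose uptake and secreted products in growing cultures. Combined with growth rate and oxygen uptake, these give the cheapest useful estimate of ATP production, which equals turnover during steady growth. Check the format when booking, because Seahorse-style oxygen and acidification readings alone cannot resolve mixed-acid fermentation.

Run six independent cultures per condition at 37 °C in M9 with 2 to 4 g/L glucose. Use baffled flasks filled to 10% and nitrogen-flushed serum bottles, adapting each preculture to its condition. Add trace elements, including nickel, selenium and molybdenum, to both. Take four or five time points during exponential growth, record OD, and filter and freeze the supernatants immediately. Request glucose, acetate, formate, ethanol, lactate and succinate, and calibrate OD against dry weight. If twelve is your limit on analysed vials, use three cultures per condition with an early and a late exponential sample each.

Without oxygen, ATP comes mostly from glycolysis and acetate formation, so the estimate is fairly direct. With oxygen, you also need a respiration rate, measured with an oxygen electrode or off-gas analyser, and an assumed ATP yield per oxygen atom (the P/O ratio). Report results in mmol ATP per gram dry weight per hour, and check that your conclusion holds for P/O values from 1 to 2.

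Choose 13C analysis if you also need to know how carbon divides among internal pathways. It costs more, needs these same rate measurements and still relies on an assumed P/O ratio. Microcalorimetry is better for continuous monitoring of overall activity, but heat does not convert directly to ATP, and sealed aerobic ampoules quickly run out of oxygen.

Before committing all twelve, run one culture per condition and check that you recover about 90 to 110% of the carbon, including biomass and CO2. Keep the vials tightly capped, since ethanol loss is an easy way to spoil that balance.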